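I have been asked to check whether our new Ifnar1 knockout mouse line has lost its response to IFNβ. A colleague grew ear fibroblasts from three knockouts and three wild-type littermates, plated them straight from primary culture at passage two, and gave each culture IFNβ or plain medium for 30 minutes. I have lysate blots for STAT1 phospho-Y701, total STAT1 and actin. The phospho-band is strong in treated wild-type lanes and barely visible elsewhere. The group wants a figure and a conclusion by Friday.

Before I read these bands as receptor activity, I should ask where the STAT1 came from. When STAT1 is transiently overexpressed, it can become phosphorylated on Y701 without type I interferon signaling, even in cells lacking IFNAR1. That happens in some systems and not others, for unknown reasons, and it can shrink the apparent response or make a knockout look competent.

These fibroblasts went straight from primary culture into the assay. They received no plasmid, so all their STAT1 is endogenous and that concern does not apply. The usual analysis is right, and I already have untreated and treated lanes for both genotypes.

1. I will choose unsaturated exposures and check actin for poor loading or transfer.
2. I will measure phospho-Y701 and total STAT1 in every lane, subtracting local background and including the same STAT1 isoforms in both measurements.
3. I will divide phospho-Y701 by total STAT1. Total STAT1 is the proper denominator because cells lacking the receptor can contain less of the protein at rest.
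4. For each mouse, I will divide the treated ratio by the untreated ratio. Wild-type values should be well above one and knockout values near one. Where a band is too faint to measure reliably, I will say so instead of dividing by noise.
5. I will plot each animal separately and show the blots beside the graph.

There is no expression level to adjust and no reason to add a vector control. A strong band confined to stimulated wild-type cells is just what receptor-dependent signaling should produce. Provided that total STAT1 is readily detectable in the knockout lanes and the measurements agree with the images, I will report on Friday that the knockout fibroblasts show no detectable STAT1 response to IFNβ under these conditions.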